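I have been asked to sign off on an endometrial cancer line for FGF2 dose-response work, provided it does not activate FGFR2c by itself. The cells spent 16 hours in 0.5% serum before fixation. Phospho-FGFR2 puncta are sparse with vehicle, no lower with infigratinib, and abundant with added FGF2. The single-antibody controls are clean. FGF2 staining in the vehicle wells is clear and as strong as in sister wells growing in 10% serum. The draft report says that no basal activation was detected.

Can I accept a negative from starved cells? I would doubt it if the line needed serum to make its own FGF2. A night in low serum would then remove the ligand and silence any autocrine loop, while added FGF2 would still give a convincing positive control. In that case I would test phosphorylation in 10% serum, with starved wells alongside and ligand measured in both.

The evidence for that effect is narrow, and labs report mixed results, with some FGF loops in other cell types continuing without serum. So the thing to check in any line is whether its ligand actually falls.

Here it does not. The starved vehicle wells stain as strongly for FGF2 as the growing cells, so ligand loss cannot explain the quiet receptor. Added FGF2 shows that the receptor and assay work, and the inhibitor finds no basal activity to remove.

I will approve the report as written. We will run the dose-response work after our usual overnight starvation and benefit from the cleaner background.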